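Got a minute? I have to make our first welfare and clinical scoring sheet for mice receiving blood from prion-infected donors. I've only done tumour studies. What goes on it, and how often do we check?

Check welfare daily, and score and weigh weekly, moving to daily at the first sign. Watch closely for transfusion reactions during the first few hours.

Record ID, date and observer, then score these as absent, mild or marked:

1. Wobbly gait, hindlimb weakness or clasping.
2. Hunching, rigid tail or tremor.
3. Poor grooming or nesting.
4. Lethargy or hyperactivity.
5. Lost condition, dehydration or a swollen bladder.

Define onset as two neurological signs on consecutive checks, and provide mash on the floor. Subject to your approved protocol, cull for 20% loss from peak weight, marked ataxia, paralysis, urine retention, laboured breathing, or inability to right, eat or drink.

Score blind alongside age-matched controls, because these studies can last two years and ageing mimics early disease.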